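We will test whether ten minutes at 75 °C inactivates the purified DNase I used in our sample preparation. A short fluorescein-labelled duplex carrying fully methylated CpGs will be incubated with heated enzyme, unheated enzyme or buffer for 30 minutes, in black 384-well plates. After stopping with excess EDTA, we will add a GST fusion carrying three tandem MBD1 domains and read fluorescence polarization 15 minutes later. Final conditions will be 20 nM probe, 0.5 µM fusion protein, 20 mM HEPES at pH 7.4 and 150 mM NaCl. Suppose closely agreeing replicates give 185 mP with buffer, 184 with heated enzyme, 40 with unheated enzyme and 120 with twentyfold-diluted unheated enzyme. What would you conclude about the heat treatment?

Your probe reports digestion through its size and its ability to bind the MBD1 fusion. Intact methylated duplex should tumble slowly in that complex, while short labelled fragments tumble quickly. The buffer and unheated controls give you a 145 mP window, and the heated sample sits within 1 mP of the intact end.

During incubation, a probe molecule could be nicked yet remain paired and bind the fusion, and excess protein with three binding domains might conceal some damage. That would be worrying if you had only the fully digested control. However, a twentieth of the enzyme lowers the reading by 65 mP, so the assay plainly detects modest activity. Assuming simple exponential loss of probe, even one percent activity would cost around 15 mP, although that is an extrapolation from a single dilution.

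Denatured enzyme might instead stick to the probe or scatter light, raising polarization and masking digestion. But it would have to offset the loss almost exactly, across closely agreeing replicates, which is an unlikely coincidence.

At the stop, EDTA removes the metals DNase I needs, so little cutting should occur during the final 15 minutes, and any that did would expose surviving activity. The methyl-binding domain itself needs no metal, and the buffer wells receive the same EDTA. Your fusion is also in twenty-five-fold excess over probe, so small losses to the plastic should hardly matter.

That leaves what happens to the enzyme after heating. It could have unfolded or aggregated, and either would serve your purpose. Substantial refolding during the 30-minute incubation would have shown up as digestion. These readings do not cover prolonged storage or heating in a different solution, where calcium in particular could change its stability.

I would conclude that ten minutes at 75 °C inactivated the DNase I to below this assay's detection limit, with residual activity comfortably under five percent and probably under one percent. Go ahead with the treatment, keeping the buffer and enzyme concentration during heating the same as those you tested. I am confident in that reading for these conditions.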